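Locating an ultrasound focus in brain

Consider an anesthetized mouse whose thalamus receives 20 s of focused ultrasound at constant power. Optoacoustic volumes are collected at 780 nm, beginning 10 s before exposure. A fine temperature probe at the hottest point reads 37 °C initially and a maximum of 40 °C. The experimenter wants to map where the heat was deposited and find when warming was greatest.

Signal strength is proportional to the product of the Grüneisen parameter, absorption and local fluence. It follows temperature as long as the last two stay steady. That condition can fail during ablation, when coagulated brain scatters more strongly and probably deprives its own interior of light. The focal signal may then drop during heating, and damage is better traced by interrupted heating curves in shells around the focus. Laboratories differ on this effect, so anyone ablating should verify it histologically.

Here, however, the tissue only briefly reaches 40 °C, far too little to coagulate it. The ordinary amplitude map is appropriate.

For each voxel, take the baseline median B and calculate (S − B)/B from the signal S. Average the final few frames before switch-off and display the result. The largest fractional gain marks the strongest warming, and the trace there should be highest at about switch-off. Check that it follows the probe reading and returns toward baseline afterward. Unsonicated regions should stay flat. Interpret large vessels cautiously, since changes in blood also alter absorption.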